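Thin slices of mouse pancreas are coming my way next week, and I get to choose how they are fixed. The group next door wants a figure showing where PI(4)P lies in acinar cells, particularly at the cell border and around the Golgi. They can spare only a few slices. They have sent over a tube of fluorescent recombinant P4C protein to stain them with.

Should half go into digitonin to bring out the Golgi? With an antibody they would have to, but this probe can label Golgi, plasma membrane and endosomes in one saponin preparation. Dividing the tissue would only waste slices.

I will fix for 20 minutes at room temperature with 4% paraformaldehyde and 0.2% glutaraldehyde prewarmed to 37°C, then rinse and quench in 50 mM ammonium chloride. After a cold PIPES buffer wash, the slices get 45–60 minutes on ice with 500 nM probe, 0.5% saponin and 5% BSA. I will finish with three cold washes, a 2% paraformaldehyde post-fix begun on ice, quenching and mounting. All three compartments need markers.

Thin tissue can be stained, but the evidence for catching every pool is mostly qualitative and from HeLa cells. I will therefore use the spared slices for PI4-kinase inhibitor controls before fixation. A dark region could contain lipid already bound by proteins, and any nuclear glow is probably nonspecific.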